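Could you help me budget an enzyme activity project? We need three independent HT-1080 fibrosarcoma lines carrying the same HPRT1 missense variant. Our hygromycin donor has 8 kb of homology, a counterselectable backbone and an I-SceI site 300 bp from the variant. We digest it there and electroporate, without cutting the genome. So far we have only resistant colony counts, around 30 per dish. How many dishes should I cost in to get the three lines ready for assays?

First, switch to delivering the donor circular and cutting it inside the cells. In this setting, expect roughly three times the resistant colonies per viable cell. More importantly, pre-cut donor may give no targeted clones, so scaling up your present counts could waste the budget.

1. Rebuild the donor with the cut about 1 kb from the variant and homology on either side. At 300 bp, expect most targeted clones to lose the variant.

2. Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. A few micrograms of I-SceI messenger RNA is an alternative that avoids integrating the expression plasmid.

3. Pilot this beside your current preparation and uncut donor without nuclease, equalizing DNA with empty vector. The evidence is confined to one line, locus and protocol, and some of the benefit could be a carrier DNA effect.

4. Select at several densities, and plate about 500 cells per condition without drug to obtain plating efficiency. Integration frequency is resistant colonies / (cells plated × plating efficiency).

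5. Calculate dishes as clones wanted / (integration frequency × viable cells per dish × targeted fraction × retention fraction). As placeholders, assume one integrant per thousand viable cells, one targeted clone per thousand integrants, and retention in half. That gives 3 / (0.001 × 100,000 × 0.001 × 0.5) = 60 dishes. This yields three only on average, and targeting varies severalfold, so reserve funds for about 200 until you have your own rates.

6. Test both junctions by PCR, confirm that the unmodified product from this single-copy locus is gone, and sequence the variant. A single junction can come from donor that copied flanking sequence and integrated elsewhere.

7. Targeting leaves a duplication, so counterselect for backbone loss. Sequence again before your assays, because the variant can leave with the backbone.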